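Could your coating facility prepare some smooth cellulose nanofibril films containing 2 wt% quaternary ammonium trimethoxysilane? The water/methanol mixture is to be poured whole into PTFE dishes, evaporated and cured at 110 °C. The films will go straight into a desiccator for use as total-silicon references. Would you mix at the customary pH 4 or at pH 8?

Your additive stays largely unattached until the final heating, which makes us ask whether it has any way to leave beforehand. An unfixed compound follows the liquid whenever liquid is poured off. When these fibrils are treated at pH 4, then centrifuged and washed ahead of curing, almost all the silane can be lost, probably because little has condensed. A day at pH 8 is the answer for that workup.

Your procedure, however, has no discarded liquid at any stage. The whole mixture enters the dish, the solvent evaporates, and the silane, being a nonvolatile salt, remains. It counts towards total silicon whether it is bonded or not. Raising the pH would add no silicon and could roughen the films with aggregates. We will mix at pH 4, then cast and cure as you describe.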